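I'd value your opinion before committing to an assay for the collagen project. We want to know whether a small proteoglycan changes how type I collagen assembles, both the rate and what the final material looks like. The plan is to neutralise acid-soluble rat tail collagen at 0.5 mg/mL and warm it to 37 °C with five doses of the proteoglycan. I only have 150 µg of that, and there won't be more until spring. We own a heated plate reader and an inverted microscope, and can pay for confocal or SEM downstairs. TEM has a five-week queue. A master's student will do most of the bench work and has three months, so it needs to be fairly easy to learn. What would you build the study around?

I'd build it around plate-reader turbidity, followed by confocal reflectance of the same wells, giving kinetics and network structure without labels.

Use 100 µL in sealed, glass-bottomed 96-well plates. Triplicates at 2.5, 5, 10, 25 and 50 µg/mL consume 28 µg, so three independent runs leave plenty spare. Include buffer-matched collagen alone and a proteoglycan-only blank. Read at 400 nm every minute for two hours or until level, comparing lag, slope and plateau.

Have the student practise on collagen alone, mixing on ice and checking pH, until the curves agree. Plateau height reflects both fibril thickness and amount, so spin one replicate and run its supernatant on a gel.

Confocal won't resolve fibril diameters, so use SEM on the control and top dose for those. Book TEM only if banding matters.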